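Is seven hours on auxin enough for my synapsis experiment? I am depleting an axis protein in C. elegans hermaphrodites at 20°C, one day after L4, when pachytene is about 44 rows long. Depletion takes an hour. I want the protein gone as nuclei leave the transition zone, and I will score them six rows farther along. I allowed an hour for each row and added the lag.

Lengthening the exposure to allow for pachytene slowing would strip the protein from your nuclei earlier than you intend. That correction matters within about 20 rows of the end of pachytene, where movement falls to roughly 0.8 and then 0.57 rows per hour. Your path covers the first six rows and stops about 38 rows from the end. Nuclei there move at around 1.2 rows per hour, so an hour per row is a reasonable approximation. Go ahead with six hours for travel and one for depletion.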